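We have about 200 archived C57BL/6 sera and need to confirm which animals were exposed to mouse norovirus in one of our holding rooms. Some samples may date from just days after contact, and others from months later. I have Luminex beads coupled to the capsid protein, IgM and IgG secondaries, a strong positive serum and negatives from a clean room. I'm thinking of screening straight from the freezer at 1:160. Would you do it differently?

Most people would screen at a high dilution, as you propose, and titrate any doubtful samples. That is adequate for abundant IgG, but recently exposed mice may have only weak IgM or early IgG. In mouse bead assays, complement in unheated serum depresses signals roughly two- to tenfold at 1:20. Diluting further doesn't uncover weak IgM and reduces early IgG, so an exposed animal can be negative at every step while your strong control looks fine.

Plan to heat an aliquot of each serum once at 56°C for 30 minutes and test at 1:20. Treat the clean-room negatives identically and derive separate IgM and IgG cutoffs from them. Heating raises those cutoffs, so old values could label unexposed mice as positive.

Because results differ between labs, begin with one plate of negatives and likely recent exposures, each run heated at 1:20 and unheated at 1:160. If the heated version resolves the weak sera from their matching negatives better, screen the entire archive that way before listing any mouse as antibody-negative.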